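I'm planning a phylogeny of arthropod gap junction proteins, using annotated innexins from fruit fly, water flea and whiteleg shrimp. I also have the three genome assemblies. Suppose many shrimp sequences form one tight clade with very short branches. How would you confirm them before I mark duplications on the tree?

Most people would check domains, reading frames and introns. However, whiteleg shrimp harbours a repeatedly integrated nimavirus whose innexin-like genes pass those checks and appear to inflate the family.

Instead, align the clade's contigs against each other, following shared sequence for hundreds of kilobases if needed. Run protein and profile searches on that block. Copies among several viral genes, such as DNA polymerase, capsid and envelope genes, are virus-borne, while short contigs leave origin undecided. Label both groups separately, and infer shrimp duplications only from copies in distinct, ordinary host sequence.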